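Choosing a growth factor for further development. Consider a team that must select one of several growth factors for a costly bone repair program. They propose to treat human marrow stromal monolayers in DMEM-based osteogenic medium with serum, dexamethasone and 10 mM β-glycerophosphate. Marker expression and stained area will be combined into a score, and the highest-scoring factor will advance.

Such a score mixes factor activity with phosphate exposure. β-Glycerophosphate hydrolysis starts afresh after feeding and depends on donor and maturity, and markers vary with phosphate dose. Supplying 3 mM sodium phosphate at pH 7.4 evens out exposure. Since published experience is inconsistent, measure medium phosphate between feeds, and determine Ca/P colorimetrically in acid extracts. Molar values well below 1.63 point to precipitation as the probable cause, even in well-stained cultures. Finding near-bone ratios after removing non-mineral phosphate would overturn that reading. Advance the best factor under steady phosphate with bone-like mineral.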